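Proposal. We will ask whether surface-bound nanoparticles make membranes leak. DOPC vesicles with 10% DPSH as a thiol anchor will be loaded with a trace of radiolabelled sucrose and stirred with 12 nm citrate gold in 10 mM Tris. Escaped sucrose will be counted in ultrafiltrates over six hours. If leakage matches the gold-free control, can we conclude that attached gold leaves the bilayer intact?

Review. Gold is notorious for quenching leakage dyes, but your radioactive readout avoids that. My concern is that adding a binding partner is assumed to deliver it to the surface. Similarly charged bodies in low salt seldom get close enough to react, and a treatment that never arrives looks harmless.

Because DPSH's phosphate makes these membranes negative, citrate gold will stay in solution despite the thiols. You would be crediting bound gold with the behaviour of bare vesicles.

For dependable attachment, give the vesicles a positive charge beforehand. Reformulate as DOPC:DOTAP:DPSH, 65:25:10 by mass, and use this for the gold-free control too. Start with 100 µL of 3 mg/mL liposomes per 220 µL of colloid (about 1 mM gold atoms), stirred for two hours. Interpret leakage only after seeing a larger Z-average, no free gold peak, and a zeta potential that falls from roughly +38 to +15 mV.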